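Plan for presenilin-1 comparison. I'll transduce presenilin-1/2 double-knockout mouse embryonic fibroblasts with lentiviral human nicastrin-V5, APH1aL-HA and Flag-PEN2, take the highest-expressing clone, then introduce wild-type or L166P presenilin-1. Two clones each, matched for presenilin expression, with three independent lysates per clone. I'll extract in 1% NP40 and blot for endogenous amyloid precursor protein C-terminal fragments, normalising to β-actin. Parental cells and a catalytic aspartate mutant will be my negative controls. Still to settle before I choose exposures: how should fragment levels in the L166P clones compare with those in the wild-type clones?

The obvious expectation is more C-terminal fragment with L166P. These fragments, mainly C83 with some C99, are the direct substrates of γ-secretase, so they build up when cleavage is slow. Parental cells and the aspartate mutant cannot cleave them and should give strong bands at roughly 10 to 15 kDa. Wild-type presenilin-1 should clear most of that signal. L166P is a severe mutation that impairs the initial cleavage as well as the later trimming, so it should clear the fragments less well.

Could building the enzyme from three overexpressed, tagged human partners distort this? To reverse the result, the tags or extra subunits would have to selectively repair L166P or disable wild type. Both presenilins go into the same starting clone, so they meet the same partners at the same levels, and presenilin expression is matched. Human subunits are also the natural partners of human presenilin, and small terminal tags are generally compatible with an active complex. A general handicap from the tags would affect both, and would show up as poor clearance in the wild-type clones compared with the negative controls. Abundant enzyme could narrow the gap by giving the mutant spare capacity, but that bears on the exact fold difference and gives no reason to expect the order to change.

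The straightforward expectation holds. Relative to β-actin, both L166P clones should have more fragment than the wild-type clones, with levels below or approaching those of the parental and aspartate controls. I'll take a short exposure that keeps the negative controls and L166P unsaturated, plus a longer one to reveal the faint wild-type bands, and quantify within the linear range.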